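Can a bacterial defense work well and barely change the score? Microbiologists count plaques, the holes that phages clear in a bacterial lawn. Counts can understate protection, probably because an infection yielding far fewer offspring still makes a hole. Any outcome that needs only a fraction of normal activity can hide the loss of the rest.

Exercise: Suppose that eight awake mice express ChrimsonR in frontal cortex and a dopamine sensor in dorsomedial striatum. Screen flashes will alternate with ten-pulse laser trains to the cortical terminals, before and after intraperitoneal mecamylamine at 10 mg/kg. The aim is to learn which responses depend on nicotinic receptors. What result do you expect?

Solution: One response is forced by a strong input, which may succeed even through a partly disabled pathway. Receptor signaling corresponds to phage yield, the drug to the defense, and the dopamine peak to the plaque. This account is untested, but the pattern is known: expect visual responses to fall by about 60% and laser responses to change little. The visual effect would make it tempting to call the laser response independent of nicotinic receptors.

That would be a false negative. Phage workers add another readout, but here you should change the drug's route. Through an optofluid cannula, which joins a fiber to a drug channel, infuse 2 µg/µL mecamylamine at the recording site at 0.06 µL/min for about ten minutes. Record before and after, with saline sessions in the same mice. Expect the laser response now to lose about 60%.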